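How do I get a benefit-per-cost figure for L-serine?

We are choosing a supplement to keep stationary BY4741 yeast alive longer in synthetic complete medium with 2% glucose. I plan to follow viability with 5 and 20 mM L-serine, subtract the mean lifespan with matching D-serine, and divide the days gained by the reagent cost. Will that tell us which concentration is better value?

Your subtraction would shortchange 20 mM. D-serine leaves lifespan alone at 5 mM but, for unknown reasons, lengthens it at 10–30 mM, so you would be deducting real days of survival from the higher dose.

Age unsupplemented cultures alongside both isomers at both concentrations, all in triplicate, adding serine at inoculation. Compare mean lifespans with confidence intervals. L minus D gives only the advantage of one isomer over the other, and 5 mM is where to test for an L-specific effect. For your purchasing decision, divide L minus untreated by cost.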